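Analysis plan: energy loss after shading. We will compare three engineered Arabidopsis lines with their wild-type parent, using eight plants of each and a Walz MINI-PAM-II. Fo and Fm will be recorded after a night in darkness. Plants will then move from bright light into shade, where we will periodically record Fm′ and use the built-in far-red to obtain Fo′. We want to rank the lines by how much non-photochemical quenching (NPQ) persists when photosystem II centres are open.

The obvious analysis compares raw Fo′ with Fo. However, this instrument's far-red can slightly brighten the measuring beam, which inflates Fo′ and lowers calculated open-centre NPQ. The error matters most late in shading, as Fo′ approaches Fo.

Before measuring plants, we will therefore switch far-red on and off several times over an inert fluorescent standard and a non-fluorescent blank, at working settings. If neither responds, no far-red correction is needed. Otherwise, subtracting any blank offset and dividing far-red readings by the standard's remaining on/off ratio may remove the step. We will verify its removal on a second standard of different brightness.

We will then calculate NPQopen = (Fo/Fo′ − 1) × Fm/Fo and NPQclosed = Fm/Fm′ − 1.

Equality of these values will not be an acceptance criterion. In wild-type Arabidopsis, the open value stays about a third lower after correction. That gap varies with genotype, so scaling NPQclosed cannot replace measuring Fo′. We will rank each line on its own NPQopen once the instrument check is passed.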